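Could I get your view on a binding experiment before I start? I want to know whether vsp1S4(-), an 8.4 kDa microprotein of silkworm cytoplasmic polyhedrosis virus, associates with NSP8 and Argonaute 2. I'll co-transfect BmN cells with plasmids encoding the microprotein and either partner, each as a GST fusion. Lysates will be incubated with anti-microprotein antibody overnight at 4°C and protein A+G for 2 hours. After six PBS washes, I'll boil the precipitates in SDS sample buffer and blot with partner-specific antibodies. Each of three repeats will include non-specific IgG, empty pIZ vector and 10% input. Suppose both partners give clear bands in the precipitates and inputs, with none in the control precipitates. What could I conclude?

Let's draw what is actually in the cell: the microprotein attached to GST, and NSP8 or Argonaute 2 also attached to GST. The tag is about 26 kDa, roughly three times the size of the microprotein, and it naturally forms stable dimers. When we make both fusions in the same cytoplasm, one GST subunit can pair with the other. Our antibody then captures the microprotein fusion and brings down the partner fusion, even if the microprotein never touches the partner.

How much pairing would we need? A few percent of an overexpressed partner could give a clear band. Mixed dimers should form readily during co-expression and survive PBS washes, so this route could explain the entire result.

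Now let's test our controls against it. Non-specific IgG captures no bait, empty pIZ supplies no GST bait, and the inputs only establish expression. All would look just as described. Partner-specific antibodies don't help with the fusion bands either, because they correctly identify a protein that arrived through its tag. A band at the size of endogenous, untagged Argonaute 2 would be more informative.

We might also worry that the bulky tag sticks directly to NSP8 or Argonaute 2. That is possible, but it requires an accidental affinity, whereas GST dimerization is expected, so it is the lesser concern.

We could therefore conclude only that the fusion proteins co-precipitate, and we should expect that with or without a real association. Before starting, we should remove GST from at least one side, ideally using untagged microprotein with FLAG- or HA-tagged partners, and include an unrelated protein with the same tag. With the existing constructs, microprotein-GST plus an unrelated GST fusion would reveal the tag bridge. Co-precipitation that persists without shared GST, preferably reciprocally and after RNase treatment, would support association, although it would not prove direct contact.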